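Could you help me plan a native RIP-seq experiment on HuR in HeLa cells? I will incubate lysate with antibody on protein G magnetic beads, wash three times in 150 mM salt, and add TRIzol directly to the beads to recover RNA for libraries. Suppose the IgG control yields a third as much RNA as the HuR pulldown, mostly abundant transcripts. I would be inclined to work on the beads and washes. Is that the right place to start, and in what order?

Yes, start with the beads and washes. There is a separate background in human eCLIP, where some nitrocellulose shows labelled RNA from non-crosslinked immunoprecipitates and a faint control lane is usually tolerable. That arises in a workflow with a gel and membrane transfer. Your RNA goes directly from beads into TRIzol, so no membrane can contribute, and ordinary pulldown troubleshooting applies.

1. Process a buffer-only sample, a beads-only sample with lysate, the IgG control and the HuR pulldown together. Match lysate and bead amounts where used, match the two antibody amounts, and save some input. These controls distinguish reagent contamination from binding to beads or antibody.

2. Spin the lysate thoroughly to remove aggregates, then preclear it with plain beads for 30 to 60 minutes in the cold. Keep RNase inhibitor present.

3. Block the capture beads with RNase-free BSA, and use only enough beads to bind your antibody. Spare surface gives abundant RNA more room to stick.

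4. Increase to five or six cold washes containing a mild nonionic detergent. Move the beads into a fresh tube for the last wash, leaving behind whatever has adhered to the plastic.

5. If the IgG yield stays high, raise the wash salt in steps toward 300 mM. Your complexes are not crosslinked, so harsh washing can remove real targets as well.

6. For each condition, measure a known HuR target and an abundant non-target by RT-qPCR, expressing recovery as a percentage of input. Confirm by western blot of a small aliquot that HuR is still being captured.

Judge the conditions by how well they separate the target from the non-target and from IgG, since total RNA yield says little about specificity. Choose the mildest washes that give clear separation with good target recovery, apply them to every replicate, and sequence the pulldowns with their controls.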